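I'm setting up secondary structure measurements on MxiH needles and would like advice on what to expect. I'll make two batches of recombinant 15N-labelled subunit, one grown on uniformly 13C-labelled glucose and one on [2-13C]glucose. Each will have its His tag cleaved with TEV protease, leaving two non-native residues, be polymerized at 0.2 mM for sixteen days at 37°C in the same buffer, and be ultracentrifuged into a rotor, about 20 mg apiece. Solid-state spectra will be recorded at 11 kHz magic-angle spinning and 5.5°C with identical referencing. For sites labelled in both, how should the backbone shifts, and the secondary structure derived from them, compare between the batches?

Backbone chemical shifts report local conformation. Relative to random-coil values, a helix moves Cα and carbonyl signals downfield and Cβ slightly upfield. The carbon source determines which positions carry 13C, but has essentially no effect on folding. Uniform labelling gives you connected carbon networks for assignment, while [2-13C]glucose leaves most labelled carbons without a labelled neighbour, removing many one-bond couplings and sharpening the lines.

In vitro assembly can produce more than one form, so could your batches end up structurally different? They would have to favour different forms despite having the same sequence, the same two extra residues, and the same concentration, buffer, temperature and incubation time. Nothing here gives a reason to expect that. Any mixture should be shared by both, and a substantial second conformation would show as doubled or broadened peaks in the spectra you are already collecting.

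The shifts at shared sites should therefore agree within measurement precision, roughly 0.1 to 0.2 ppm for resolved carbon peaks and a few tenths of a ppm for nitrogen. Isotope effects from neighbouring 13C are only around hundredths of a ppm, compared with about 3 ppm for a helical Cα secondary shift. Expect fewer, sharper peaks with different intensities from the sparsely labelled batch, but the same secondary structure, mainly two long helices joined by a short loop. You can transfer assignments between the batches and combine their shifts in one analysis.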